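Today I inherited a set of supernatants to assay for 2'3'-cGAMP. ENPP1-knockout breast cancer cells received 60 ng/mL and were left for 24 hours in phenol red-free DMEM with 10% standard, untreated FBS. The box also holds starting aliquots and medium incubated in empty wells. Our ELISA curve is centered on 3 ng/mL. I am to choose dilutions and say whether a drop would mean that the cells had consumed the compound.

What survives a day in the incubator depends heavily on the serum, so I will start there. Had this been charcoal-stripped FBS, which can lack cGAMP-hydrolyzing activity, I would plan on finding most of the dose. The medium here was made with untreated FBS, however. Its soluble ENPP1 should be active whatever the genotype of the cells, and the usual expectation of substantial loss applies.

I will therefore plate these as I normally would. The starting aliquots need 60 ÷ 3, or a twentyfold dilution. The 24-hour samples go in at the lowest dilution the kit permits for medium, with a fivefold further dilution in case this lot is slow. Anything below the quantification limit gets reported as an upper bound.

For each condition, I will divide the final concentration by the initial one. The loss attributable to cells is one minus the ratio of their recovery to the empty-well recovery. If both endpoints are too low to quantify, I cannot calculate it. A drop alone would not show consumption, because this serum can account for it.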